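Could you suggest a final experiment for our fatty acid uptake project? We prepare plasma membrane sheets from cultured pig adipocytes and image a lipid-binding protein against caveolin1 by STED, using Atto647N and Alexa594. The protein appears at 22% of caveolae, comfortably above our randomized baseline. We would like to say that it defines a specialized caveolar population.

First add clathrin in Alexa488 to that same staining, with depletion at 592 nm. Proteins on clathrin rims can overlap adjoining caveolae and beat randomization, so your percentage fits either location.

Count caveolae individually, calling one positive when signal exceeds background within about 75 nm of its center. Compare those within 100–150 nm of a clathrin edge with those beyond, and shift this untested boundary to check that the answer holds. Run dynamin2 alongside as a clathrin-associated benchmark. Your claim needs the remote group to outscore both dynamin2 and chance.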